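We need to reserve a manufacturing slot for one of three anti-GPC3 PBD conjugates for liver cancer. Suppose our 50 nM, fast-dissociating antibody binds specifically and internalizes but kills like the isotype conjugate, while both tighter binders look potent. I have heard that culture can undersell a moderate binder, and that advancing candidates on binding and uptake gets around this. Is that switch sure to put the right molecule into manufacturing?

No. It is the first alternative worth trying, and it only yields a shortlist. Moderate binders like yours can indeed resemble isotype in culture and still control tumors best at low doses.

Compare yours with the strongest killer and isotype in xenografts, at equal molar doses and loading. Try 3 and 1 mg/kg, going lower if they tie, and allow seven weeks for regrowth. Switch screens if it beats isotype and at least matches the strongest killer where that conjugate's control is incomplete. Give the slot to the most durable low-dose performer with acceptable tolerability.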